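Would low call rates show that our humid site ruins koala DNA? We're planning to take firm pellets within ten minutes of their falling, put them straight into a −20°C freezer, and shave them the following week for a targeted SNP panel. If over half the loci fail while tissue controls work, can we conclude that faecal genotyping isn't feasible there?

Best answer: Weathering is what most people would suspect, but ten minutes gives it very little opportunity.

Look at how you harvest the cells. Whenever the target is a trace on the outside of something bulky, trimming probably captures only some of it, mixed with interfering material from below. Failure may then reflect the harvesting.

Your trace is gut lining, and below it is digested leaf. Even fresh koala pellets lose more than half their loci when frozen and shaved, so that result is expected, and you would be writing off the site for no good reason.

Test feasibility by washing instead. At collection, drop one pellet into a wide tube holding your kit's starting volume of lysis buffer (800 µL of CD1 for PowerFecal Pro). Shake it thoroughly without breaking it, remove it, and freeze the liquid. Extract only that wash, within a month. On the limited evidence available, call rates should approach those of your tissue controls.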